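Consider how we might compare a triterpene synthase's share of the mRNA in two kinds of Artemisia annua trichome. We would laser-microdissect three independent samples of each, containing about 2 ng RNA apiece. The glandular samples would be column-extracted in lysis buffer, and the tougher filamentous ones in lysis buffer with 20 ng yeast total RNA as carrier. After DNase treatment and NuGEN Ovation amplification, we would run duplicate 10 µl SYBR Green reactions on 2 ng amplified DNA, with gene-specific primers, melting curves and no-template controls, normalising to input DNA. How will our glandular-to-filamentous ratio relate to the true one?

The yeast carrier is added only to the filamentous samples, and it is total RNA, which Ovation will amplify along with the plant RNA. We therefore need to ask whether 2 ng of amplified DNA represents the same amount of trichome mRNA in both groups. It does not. The glandular product is all derived from the plant sample, whereas the filamentous starting material is 2 ng of plant RNA in 22 ng altogether, or about one part in eleven.

Our glandular-to-filamentous ratio will thus be roughly elevenfold too high, equivalent to about 3.5 cycles, with the exact factor depending on recovery, mRNA content and amplification efficiency. Even a transcript with an equal share in both trichomes would look strongly glandular. Replicates, melting curves and no-template controls will not expose this, because the bias is consistent and the PCR product is correct.

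We should normalise to several validated Artemisia reference transcripts, using primers that do not amplify yeast, or use a carrier that cannot be amplified, such as linear polyacrylamide, in both extractions.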